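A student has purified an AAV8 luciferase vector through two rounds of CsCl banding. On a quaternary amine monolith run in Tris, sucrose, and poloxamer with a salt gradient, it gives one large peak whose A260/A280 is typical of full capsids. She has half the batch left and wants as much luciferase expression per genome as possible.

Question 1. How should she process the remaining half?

Answer 1. She should put 10 mM MgCl₂ in both running buffers and leave out the late peak that this resolves. Buffer A is 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Buffer B is the same plus 1 M NaCl.

She dilutes her sample in A made without magnesium to keep conductivity low. She equilibrates with complete A, loads, washes with complete A, runs a linear gradient to about 250 mM NaCl, and strips. Any empty capsids emerge first, followed by the main full peak and the late peak. Because the last can contain both empty and full particles, she cuts by position rather than absorbance ratio alone. She neutralizes immediately, since days in alkali make normal capsids elute later too.

Question 2. Why would shaving the tail off her original peak fall short?

Answer 2. Some full capsids have externalized their negatively charged VP1 N-terminus, called VP1u, while gaining very little deamidation. CsCl cannot distinguish them, and without magnesium they lie mostly underneath the main peak. Magnesium supplies the selectivity that makes a useful cut possible. Although 2 mM can serve for AAV9 on a high-resolution monolith, she cannot assume it will for AAV8. If resolution is poor, she should try 2, 5, and 10 mM in small runs.

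Question 3. How can she verify the outcome, and what might she gain?

Answer 3. Reinjected fractions should keep their elution conductivities. She should probe intact particles with a VP1u antibody, using capsids heated at 60°C for 15 minutes as the positive control. If a fraction f of genomes elutes late with relative potency r, the gain is 1/[1 − f(1 − r)], assuming additive activity. Discarding a completely inactive sixth would give only 1.2-fold. The potency deficit is weakly established, so she should measure transduction across several matched genome doses.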